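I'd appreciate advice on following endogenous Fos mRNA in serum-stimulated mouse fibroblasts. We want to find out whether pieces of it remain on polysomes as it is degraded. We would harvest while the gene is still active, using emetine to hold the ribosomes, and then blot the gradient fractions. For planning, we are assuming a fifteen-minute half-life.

Try stopping transcription first. That turns faint ribosome-bound fragments into strong bands for an unstable Drosophila S2 reporter, though the benefit isn't established for endogenous or mouse messages.

Once Fos is induced, give actinomycin D at 5 µg/mL for fifteen minutes, then emetine at 100 µg/mL for ten. Verify that actinomycin D leaves the polysome trace unchanged, and use separate 5′ and 3′ coding probes. Some signal might develop during emetine itself. Run vehicle alongside, and if its fragments are faint, adopt shutoff provided it consistently increases fragments relative to intact Fos.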